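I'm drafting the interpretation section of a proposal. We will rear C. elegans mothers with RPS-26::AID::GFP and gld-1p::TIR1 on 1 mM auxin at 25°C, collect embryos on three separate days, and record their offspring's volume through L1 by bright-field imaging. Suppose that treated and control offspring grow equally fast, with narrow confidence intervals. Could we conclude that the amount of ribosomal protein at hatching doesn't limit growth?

Your argument takes a strong treatment of the parent as proof of a change in the offspring. Wherever an intervention is separated from its intended result by several developmental steps, that result may never arrive. A negative outcome then says nothing about the hypothesis, however precise it is.

Here the steps run from the distal germline, where gld-1p mainly acts, through oocyte and embryo to the larva. Under your conditions, hatchlings retain normal RPS-26 levels. They may benefit from protein made late in oogenesis, but this is unproven, and driver strength or timing might explain it instead. Equal growth is therefore what you'd expect, and bright-field images would not reveal that nothing had been depleted. You would be rejecting a real effect.

Write the proposal around the choice of driver, with dose second. Specify homozygous sun-1p::TIR1, which operates in the germline and early embryo, and 250 µM auxin for 24 hours from L4. Add a GFP measurement at hatching, divided by body area and normalised to untreated controls. The reduction is only about 12%, yet it slows growth until levels recover during L1. Make growth rate at 2.5-6 hours your primary endpoint, and interpret it only once that reduction is confirmed.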